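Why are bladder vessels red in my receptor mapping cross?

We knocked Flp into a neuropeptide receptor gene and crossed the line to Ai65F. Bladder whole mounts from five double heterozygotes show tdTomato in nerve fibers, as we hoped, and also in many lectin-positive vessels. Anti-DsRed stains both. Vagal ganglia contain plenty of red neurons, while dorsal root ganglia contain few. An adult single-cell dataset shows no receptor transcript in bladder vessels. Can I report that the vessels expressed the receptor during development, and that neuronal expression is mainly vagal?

Best answer: Treat those vessels as probable background. Ai65F has its own promoter and can make tdTomato in bladder, tracheal and gut vessels without Flp. The protein is real, so antibody staining and consistency across mice prove nothing about your receptor. Missing adult transcript fits leak as well as it fits developmental expression.

Image the bladder and both ganglia from Ai65F mice without Flp, matching reporter copy number, staining and exposure. Compare nerves and vessels separately. If control vessels are red, drop vessels from the map, since a vascular claim would then need independent evidence such as in situ hybridization. If they are clean, investigate your signal as Flp-dependent, including a developmental origin. Evidence for this background is qualitative and limited, so let your controls decide.

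The vagal claim must also wait, because one cross can report well in one ganglion and miss most expressing cells in another. Test agonist responses in red and unlabeled neurons from each, then divide red responders by all responders. Where that fraction is low, missing label does not establish absent expression.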